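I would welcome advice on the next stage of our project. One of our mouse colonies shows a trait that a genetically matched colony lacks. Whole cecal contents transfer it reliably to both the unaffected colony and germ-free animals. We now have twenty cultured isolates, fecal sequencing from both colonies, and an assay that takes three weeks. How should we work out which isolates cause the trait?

A gut bacterium's effect can depend on its neighbors. Your transfers supplied those neighbors automatically, so neither recipient has yet been shown to respond to one organism. The likeliest place to find the right community is the affected colony.

1. Pilot antibiotics in affected mice. Choose one that eliminates the trait and depletes your candidates while leaving other taxa detectable by sequencing.
2. Verify that the trait remains absent after withdrawal, through dosing and your three-week assay.
3. End treatment and give each group one isolate for eight days. Each day, pellet 10 mL of a 48-hour anaerobic culture, resuspend it in 1 mL of saline, and gavage 200 µL per mouse.
4. Give saline to untreated and antibiotic-treated affected mice. These define the full trait and the baseline.
5. Calculate restoration as (isolate − baseline) / (untreated − baseline).

The approach has little validation across traits, so check it with treated groups given the full pool or an unrelated commensal. If no drug suppresses the trait durably, use pools and leave-one-out mixtures in unaffected mice, and regard single-isolate negatives as inconclusive.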